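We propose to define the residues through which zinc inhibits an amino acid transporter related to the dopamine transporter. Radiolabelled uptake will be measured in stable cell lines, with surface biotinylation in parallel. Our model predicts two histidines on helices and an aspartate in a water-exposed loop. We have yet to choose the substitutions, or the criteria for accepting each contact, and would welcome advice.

Review: This aim infers physical contact from activity, at positions picked by a model. Such inferences depend heavily on the replacement chosen. Trimming a side chain tests whether it is needed, but inserting a charged or metal-binding one can perturb the protein from outside the native site. With enough substitutions, even a wrong candidate may respond.

The loop aspartate is most vulnerable, as its placement is least secure. Alanine could be silent, lysine or cysteine could move the IC50 a little, and you could publish the wrong ligand. This probably applies to D206 of the dopamine transporter. The evidence is not consistent between labs, and whether your protein behaves similarly needs testing.

I suggest starting with alanine at all three positions. Titrate from submicromolar to millimolar zinc alongside wild type, using a mutant that loses the site to define background inhibition. Compare one- and two-component fits, and report the high-affinity IC50 with its inhibited fraction.

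If the aspartate's alanine mutant is silent, a glutamate, lysine and cysteine series is useful, since silence throughout strengthens the case for dropping it. State in advance, however, that modest shifts will not rescue the assignment. Commit instead to revisiting the loop, mutating other candidates and seeking a zinc-bound structure, with the contact listed as doubtful, though not excluded, until then.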